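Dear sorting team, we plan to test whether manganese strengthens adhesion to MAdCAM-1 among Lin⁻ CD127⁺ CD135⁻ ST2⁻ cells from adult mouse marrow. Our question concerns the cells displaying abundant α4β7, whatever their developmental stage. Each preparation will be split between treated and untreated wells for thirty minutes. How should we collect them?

You need one slice of a developmentally mixed population. Selecting by brightness misleads when some of the cells you mean to describe are dim, since they drop out as a group. That happens to late ILC2-committed precursors, which lower α4β7 on gaining IL17RB while retaining IL18Rα. Users studying that stage take the IL18Rα⁺ PD-1⁻ IL17RB⁺ part of your parent population with no α4β7 gate.

Your question, however, is about integrin-rich cells regardless of stage. Dim late precursors will be lost, but they fall outside that question and cannot change its answer.

We will therefore use the conventional progenitor sort, taking live, single Lin⁻ CD127⁺ CD135⁻ ST2⁻ cells that are bright for α4β7. Bring the usual staining controls, use an integrin antibody that leaves ligand binding intact, and divide the collected cells as planned.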